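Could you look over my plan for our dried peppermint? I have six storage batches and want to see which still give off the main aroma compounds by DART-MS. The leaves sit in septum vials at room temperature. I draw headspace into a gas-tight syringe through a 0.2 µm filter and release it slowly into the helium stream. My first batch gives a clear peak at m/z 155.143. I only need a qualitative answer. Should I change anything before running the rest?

A DART spectrum comes from molecules in the gas phase, so the solid that released them never needs to enter the instrument. Trouble arises when dried leaves or powders sit bare in the hot stream, where they can scorch or shed particles that linger in the inlet. A folded filter-paper cone is useful then because it holds solids back.

Your leaves stay in their vials, and only filtered vapour reaches the source. There is nothing for paper to retain, so go ahead as planned.

Use the same leaf mass, equilibration time and headspace volume for every batch. Record a blank from an empty vial through the same kind of syringe and filter. Then run three vials per batch, keeping the delivery position and speed steady. Between vials, change the filter and flush the syringe until the signal returns to background, since aroma compounds can cling to both.

Count peaks that consistently stand above the blank. Your ion fits protonated menthone, but cineole has the same formula, so use GC-MS if you need to distinguish them.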